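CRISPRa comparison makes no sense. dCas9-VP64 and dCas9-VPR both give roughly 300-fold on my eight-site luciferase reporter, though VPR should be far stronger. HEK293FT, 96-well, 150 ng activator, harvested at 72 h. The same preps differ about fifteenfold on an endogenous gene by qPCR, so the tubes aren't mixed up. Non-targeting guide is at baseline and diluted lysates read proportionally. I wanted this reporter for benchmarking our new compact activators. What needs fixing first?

Fix the activator dose and harvest time first, because the reporter is almost certainly saturated. Eight sites, 150 ng and 72 hours can let even VP64 reach maximal output. Proportional lysate dilutions only show that detection is linear.

Run both activators in threefold steps from 50 ng down to about 0.2 ng, holding guide, reporter and normaliser constant and filling with empty vector. Read at 24 hours, with a duplicate plate at about 9, since a weaker activator can catch up within a day. CRISPRa may need longer, so move that early read later if it is close to the non-targeting control. If the guide is on the activator plasmid, supply it separately. Saturation will show as curves that separate at low doses and converge at the top.

If the window stays narrow, move to one to three sites upstream of a minimal promoter, since multiple sites let weak activators catch up through synergy. Diluting the targeting guide with non-targeting guide is a quick way to try lower occupancy before cloning. Should that still compress the difference, use a low-copy integrated reporter, because transient plasmids lack much of the chromatin barrier that VPR helps overcome.

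For benchmarking, include VP64 and VPR on every plate and compare dose curves in molar terms, as equal masses give compact constructs more copies. Check protein levels too, at the same dose and time. The reporter needn't reproduce the fifteenfold gap, which varies by locus, but confirm your best candidates by qPCR on two or three endogenous genes.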